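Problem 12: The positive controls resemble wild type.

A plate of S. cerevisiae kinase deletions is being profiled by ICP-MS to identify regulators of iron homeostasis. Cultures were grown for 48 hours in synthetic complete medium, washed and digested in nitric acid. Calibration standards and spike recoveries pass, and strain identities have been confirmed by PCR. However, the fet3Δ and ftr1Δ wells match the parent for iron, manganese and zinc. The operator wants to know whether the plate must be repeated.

Likely cause: The run may be sound. In nutrient-sufficient medium, these mutants can keep Fe, Cu, Co, Mn and Zn near normal while accumulating up to twice the usual molybdenum.

Action: Inspect Mo before repeating anything, rerunning leftover digests if necessary. The Mo-only pattern is thinly documented, and only in synthetic medium. Make sure that cellular Mo is quantifiable and rises in both controls, ctr1Δ and iron-limited wild type under your protocol.

Using four cultures per strain, normalize for biomass and plate and calculate Z = (strain value − reference median) / robust standard deviation. Flag Mo above roughly 3.5. Also flag Fe or Cu below −3.5, because uptake mutants do lose these metals in some conditions. Adjust the cutoffs for control recovery and false discoveries.

Interpretation: Suspect iron deficiency first, including deficiency secondary to poor copper supply. Mitochondrial dysfunction comes next, particularly if K and Mn are down. Confirm with chelator sensitivity, iron-regulon induction, iron or copper rescue, and glycerol growth. Normal Mo does not clear a kinase of involvement.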